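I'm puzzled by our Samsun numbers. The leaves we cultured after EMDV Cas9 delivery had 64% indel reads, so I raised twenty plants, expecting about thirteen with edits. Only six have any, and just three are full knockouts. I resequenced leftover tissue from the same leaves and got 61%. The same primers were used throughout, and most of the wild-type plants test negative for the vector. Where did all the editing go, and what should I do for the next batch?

The editing was most likely lost at regeneration, because uninfected cells made more than their share of the shoots. With EMDV in tobacco, expect the fraction of edited plants to be only about half the leaf indel frequency, so six of twenty is normal. Your leaves were a mosaic of infected, heavily edited cells and healthy, unedited ones, and infected cells seem to regenerate poorly. Picking the first or strongest shoots adds to that bias. The repeat at 61% confirms the leaf measurement, and the vector-negative wild types fit, although plants can also lose the virus in culture.

A lesser possibility is that editing was concentrated in cells that seldom make shoots, or in different patches from those you plated. Losing the gene could also impair regeneration, though three full knockouts show it isn't essential. To separate these, sequence pooled callus, early shoots and late shoots from the next batch. Low editing already in callus points to the starting cells or their early growth, while high editing in callus and late shoots points to picking bias. If vector-positive shoots are plentiful but knockouts stay rare, compare with a guide against a neutral gene.

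Next time, cut explants from clearly symptomatic areas of young systemic leaves, avoiding dark green, healthy-looking patches. Subculture every two to three weeks, remove the earliest shoots so they don't dominate, and keep collecting the small, slow ones for another month. Test a clipping from each by RT-PCR for the vector and genotype the positives first, keeping the negatives, since some will be both edited and virus-free.

Plan on your observed 15% knockout rate until you see better. About 70 shoots should yield ten on average, and 100 gives a reasonable margin. Check that your knockout calls cover both tobacco homeologs, if both are present. Infected knockouts should give virus-free seedlings, which you can confirm by RT-PCR.

Keep the three partly edited plants too. Selfing can give full knockouts if each gene copy has a heritable disrupted allele, and a second regeneration from any that still carry the vector is a good fallback.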